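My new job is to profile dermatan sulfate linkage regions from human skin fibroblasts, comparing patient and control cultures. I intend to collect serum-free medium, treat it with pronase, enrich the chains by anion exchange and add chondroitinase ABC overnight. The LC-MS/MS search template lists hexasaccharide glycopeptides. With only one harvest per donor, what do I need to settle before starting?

My column will collect any nucleic acids along with the chains. In preparations from rat insulinoma medium, these can inhibit the lyase enough that octasaccharides dominate after a whole night. I don't know that fibroblast material behaves that way, but if it does, the template would miss the main forms, and I could mistake uneven digestion for a patient difference. Three hours of cleanup is cheaper.

Before the lyase, each 20 µg of glycosaminoglycan gets 20 mU benzonase for 2 hours at 37 °C, in 50 mM Tris-HCl (pH 8.0), 1 mM CaCl2 and 2 mM MgCl2. I'll heat-inactivate, spin for 2 minutes at 500 × g, and give the supernatant three water washes on a 10 kDa filter, each for 5 minutes at 5000 × g. The heat and washes may be part of the benefit, so they stay.

Longer stubs can still survive. I'll extend the template to cover six to fourteen sugars, with sulfated and sialylated versions, check matches within 15 ppm by hand, and total the signal by size before comparing donors.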